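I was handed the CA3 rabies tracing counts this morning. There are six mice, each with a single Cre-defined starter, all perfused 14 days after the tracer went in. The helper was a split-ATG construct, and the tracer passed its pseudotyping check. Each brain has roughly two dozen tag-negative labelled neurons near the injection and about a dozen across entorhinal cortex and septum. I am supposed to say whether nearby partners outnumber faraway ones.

I can't simply divide. Despite both precautions, leaked TVA lets tracer directly into nearby tag-negative cells, possibly enough to explain those two dozen, while faraway regions stay clean. I need several no-Cre mice, injected identically and also perfused at 14 days, because this labelling builds up. Then I'll calculate (mean local − mean control local)/mean distant, checking that the controls have no distant cells. Next I'll subtract the highest control count from each brain's local count, keeping every brain. I'll only say nearby partners predominate if they still do afterwards.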